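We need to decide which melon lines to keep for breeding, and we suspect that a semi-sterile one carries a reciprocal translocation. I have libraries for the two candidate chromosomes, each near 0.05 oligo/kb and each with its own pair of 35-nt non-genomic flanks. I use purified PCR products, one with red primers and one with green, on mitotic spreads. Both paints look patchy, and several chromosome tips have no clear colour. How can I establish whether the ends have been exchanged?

An unpainted tip cannot tell you which chromosome it came from, so brighten the paints before calling an exchange. The key is to add four labelled secondary oligos per library.

Both strands of your PCR product hybridize. One exposes the two flanks as designed, and its partner exposes their reverse complements. The intuitive pair of secondaries misses half these sites, allowing an average of three dyes per strand where four secondaries allow five. Those figures are upper limits, but expect brighter paint even though some complementary secondaries pair in the mix.

1. Shorten each flank to 33 nt by removing the 2 nt adjoining the genomic segment.
2. For each library, order both shortened flanks and both reverse complements, labelled at both ends to match its primers. You need eight oligos altogether.
3. Combine each set of four as a 10 µM working solution.
4. Amplify each library with its labelled 20-nt flank primers and column-purify it. Leave it double-stranded, as exonuclease treatment offers little extra brightness.
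5. Put about 1 µL of each probe and each premix into formamide, SSC and dextran sulfate mix, keeping the total at 18–20 µL.
6. Denature the whole mixture, apply it to a denatured slide, and hybridize overnight at 37°C. Follow with your usual washes. One hybridization is enough.
7. Validate on a normal melon line, because experience with this method is limited. At a fixed exposure, zero, two and four secondaries should give increasing signal. Adjust amounts against background until the sparsest arm is readable.
8. Paint the suspect line alongside that control. A heterozygous reciprocal exchange should consistently show two chromosomes that switch colour, plus one normal copy of each.

Check your oligo coordinates before discarding or clearing a line. Repetitive tips without oligos will stay dark, and an exchange confined to them would be invisible.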